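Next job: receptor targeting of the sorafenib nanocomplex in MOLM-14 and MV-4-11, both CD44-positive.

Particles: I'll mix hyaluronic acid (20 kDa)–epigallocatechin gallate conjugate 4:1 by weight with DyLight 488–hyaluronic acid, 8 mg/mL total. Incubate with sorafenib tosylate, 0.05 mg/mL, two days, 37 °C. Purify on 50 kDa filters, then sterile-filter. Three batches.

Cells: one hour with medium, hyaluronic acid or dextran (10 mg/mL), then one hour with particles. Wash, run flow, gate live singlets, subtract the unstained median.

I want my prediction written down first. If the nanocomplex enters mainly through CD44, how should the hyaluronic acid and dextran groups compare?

Your comparison rests on free hyaluronic acid occupying CD44 while dextran, a polysaccharide that does not bind it, leaves it available. At 10 mg/mL, the competitor should be in large excess over diluted particles. Keep it present during the particle hour, because short chains dissociate readily and multivalent particles compete well.

One concern is that the labelled hyaluronic acid could change particle size or charge enough to misrepresent uptake. To alter your prediction, it would have to mask the CD44-binding surface or create a dominant alternative entry route. It is only a fifth of the polymer feed, shares the same anionic backbone, and normally carries little dye, so that is unlikely. All three groups also receive the same particles, so a modest shift would not change their order.

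The other question is whether the fluorescence travels with the particles. The labelled chains have no catechin anchor, and any free ones surviving the 50 kDa filter could also bind CD44 and be competed off. They would have to supply much of the cell signal to mislead you. If they are also about 20 kDa, their binding should be weak and survive washing poorly compared with a multivalent particle. Labelled hyaluronic acid alone at matched fluorescence would measure that contribution, though it does not change the predicted direction.

I would write down that, in both lines and across the three batches, hyaluronic acid will substantially lower the background-subtracted median fluorescence, while dextran will stay close to medium alone. If CD44 is the main route, a rough expectation is a fall of half or more, with some residual signal from incomplete competition and nonspecific uptake. Similar falls with both polymers would instead suggest a nonspecific effect. Flow counts surface-bound and internalized particles together, so the predicted pattern supports CD44-mediated association, with surface quenching or imaging needed to establish how much is inside.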